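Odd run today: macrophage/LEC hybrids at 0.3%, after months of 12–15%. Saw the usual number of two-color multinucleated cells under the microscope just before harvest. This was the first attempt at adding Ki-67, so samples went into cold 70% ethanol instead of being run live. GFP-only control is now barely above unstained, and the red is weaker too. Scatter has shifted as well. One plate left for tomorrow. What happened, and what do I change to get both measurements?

The ethanol almost certainly wiped out your reporter signal. It denatures fluorescent proteins and lets soluble ones leak out, so the hybrids fell outside the double-positive gate. Your dim GFP control and normal microscopy both point to this, and the scatter shift is typical of alcohol fixation.

Tomorrow, crosslink before permeabilizing. Harvest, stain with a fixable viability dye, and fix in 2 to 4% methanol-free formaldehyde for 15 minutes at room temperature. Wash, permeabilize in 0.1% Triton X-100 for 10 to 15 minutes, block Fc receptors, and stain for 30 to 60 minutes with anti-Ki-67 in a spare channel, such as Alexa Fluor 647. A Foxp3-type buffer kit also works, but keep the formaldehyde step first, since these kits alone can lose GFP.

Protect the last plate by running a third of each sample live, which secures the fusion result and shows any loss from fixation. If you have spare reporter cells, test the protocol today. Fix the unstained, single-color and Ki-67 fluorescence-minus-one controls identically, then reset compensation and gates, taking care to keep large multinucleated cells.

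If GFP is still weak, a conjugated anti-GFP antibody can boost it. You could also fix a well in place and score Ki-67 by microscopy. Exclude today's 0.3% as a technical failure.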